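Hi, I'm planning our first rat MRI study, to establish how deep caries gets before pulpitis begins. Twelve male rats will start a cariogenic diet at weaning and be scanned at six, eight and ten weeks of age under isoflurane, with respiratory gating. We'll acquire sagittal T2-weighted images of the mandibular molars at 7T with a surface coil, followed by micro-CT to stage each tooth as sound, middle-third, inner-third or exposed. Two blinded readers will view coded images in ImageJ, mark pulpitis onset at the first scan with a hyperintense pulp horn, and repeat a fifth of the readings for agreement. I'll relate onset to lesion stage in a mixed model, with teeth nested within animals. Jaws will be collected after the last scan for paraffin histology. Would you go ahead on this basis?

Brightness on a T2-weighted image reflects mobile water, and healthy pulp is already a wet, vascular tissue enclosed in dentine and enamel that give almost no signal. Young rats have especially generous pulps. A tooth with no inflammation should therefore show a bright horn wherever the horn is resolved, and your readers could agree perfectly on an onset at six weeks in sound teeth.

Oedema might add signal, but other things will change it too. Surface coil sensitivity falls with distance, so positioning alters brightness between teeth and sessions. Horns are roughly a few tenths of a millimetre across or less, comparable to a likely slice thickness, so their signal is averaged with dentine. As they narrow with age or tertiary dentine, inflamed horns could even darken. That error would track lesion depth, distorting the very relationship you want.

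Other concerns seem smaller. Gating should limit breathing artefacts, and micro-CT suits lesion staging, although it cannot confirm inflammation. Your histology can, but only at ten weeks, so it cannot establish whether a horn was inflamed a month earlier. Likewise, the mixed model handles clustering but cannot rescue an outcome that healthy teeth also satisfy.

I would not go ahead with this onset definition, and I am confident it risks labelling normal pulp as pulpitis. I would make two changes. First, replace the visual call with a quantitative measure, preferably pulp T2 from a multi-echo sequence, which largely removes coil shading, judged against sound molars matched for age and position. A few rats on ordinary chow would guarantee that reference. Second, validate the measure in a small pilot, collecting jaws immediately after scanning at each age, to see whether histologically inflamed pulps separate from healthy ones. I am unsure whether early, focal inflammation will be detectable at this scale. If the values overlap, the depth at which pulpitis begins will have to come from the paired micro-CT and histology.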